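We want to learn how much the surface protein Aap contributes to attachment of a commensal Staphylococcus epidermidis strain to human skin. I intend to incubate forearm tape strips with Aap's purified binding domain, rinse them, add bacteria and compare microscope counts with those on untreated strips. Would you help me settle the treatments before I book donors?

Add a nonbinding control domain and, if you can find one, another adhesin's domain known to share Aap's ligand. The reason comes from S. aureus. For one ClfB-deficient strain at least, FnBPB's own domain gives no detectable block of FnBPB-mediated attachment to healthy corneocytes, whereas the ligand-sharing ClfB domain inhibits. Whether Aap behaves similarly is unknown.

Compare each protein at 6 µM with untreated cells from the same donor. Keep Aap's domain if it reduces counts without clumping and the control has no effect. Otherwise, leave Aap's role open and switch to the alternative, provided it inhibits and the control doesn't.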